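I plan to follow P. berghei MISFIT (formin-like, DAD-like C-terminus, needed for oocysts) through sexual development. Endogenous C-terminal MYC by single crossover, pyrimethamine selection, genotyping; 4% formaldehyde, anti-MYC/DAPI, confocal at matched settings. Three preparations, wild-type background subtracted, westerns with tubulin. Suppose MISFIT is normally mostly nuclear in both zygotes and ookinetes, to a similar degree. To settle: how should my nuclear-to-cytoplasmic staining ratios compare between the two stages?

The ratio will reflect the normal distribution provided the tagged protein behaves normally and both stages are measured alike. One thought is that MYC sits beside the DAD-like region, which in conventional formins helps hold the protein inactive. To distort this comparison, though, the tag would have to relocate MISFIT more in one stage than the other. MYC is small, the native promoter is retained, and both stages carry the same fusion. Nothing here points to a stage-specific effect, so the tag is no reason to expect a different pattern.

Fixation and imaging are matched, and wild-type subtraction removes nonspecific staining. Using mean intensities within a DAPI-defined nucleus and the surrounding cytoplasm limits the effect of the change in cell shape. Any difference in total abundance on the westerns should largely cancel in a ratio taken within each cell.

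The nuclear-to-cytoplasmic ratios should therefore be well above 1 in both zygotes and ookinetes, and about the same in the two stages, within the scatter of the three preparations.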